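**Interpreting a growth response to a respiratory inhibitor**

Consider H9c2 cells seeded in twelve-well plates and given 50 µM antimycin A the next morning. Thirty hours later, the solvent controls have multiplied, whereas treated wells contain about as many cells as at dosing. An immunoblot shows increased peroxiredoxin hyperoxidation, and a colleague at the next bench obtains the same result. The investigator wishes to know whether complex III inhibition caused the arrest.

Antimycin A is a fermentation-derived mixture whose lots can cause similar oxidative stress yet affect growth very differently. Arrest may therefore be peculiar to one lot, however repeatable the result or saturating the dose. How often this happens is unknown.

To assign the cause, compare about three lots from at least two sources within each experiment, including vehicle and several doses. Count cells, verify respiratory inhibition, and present every lot separately. Attribution requires agreement among lots. If any permits proliferation while continuously blocking respiration, complex III inhibition alone cannot explain the arrest.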